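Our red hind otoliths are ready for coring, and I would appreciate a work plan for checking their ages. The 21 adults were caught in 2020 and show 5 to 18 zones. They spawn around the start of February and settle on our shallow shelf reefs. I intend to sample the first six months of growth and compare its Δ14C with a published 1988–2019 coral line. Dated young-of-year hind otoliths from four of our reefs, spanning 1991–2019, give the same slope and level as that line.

The detail that matters is that your young-of-year otoliths agree with the coral in both slope and level. Borrowed coral lines cause trouble when they sit above or below local fish, which neither a tight fit nor the colony's location can reveal. A high one makes undercounted ages look right. Your known-age fish show no such offset throughout the relevant years, so go ahead with the coral line as planned.

1. Draw the regression with its 95% prediction intervals. Include the juvenile values on the figure so that readers can see why it applies to your shelf.

2. Mark the first six months of growth in each adult otolith. Mill a channel around that region and clean it before freeing the core, so that later carbonate stays out of the sample. Submit the cores for Δ14C analysis.

3. Work out when each core formed. Subtract the zone count from the capture year, then add 0.08 for February spawning and 0.25 for half the sampled period. A hind with twelve zones is plotted at 2008.33.

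4. Add the cores to the figure and see whether most lie within the intervals, with no consistent tendency to fall on one side.

5. Square each core's vertical distance from the line and total the results. Do this six more times, making all fish one, two and three years older, and then one, two and three years younger.

6. Find the smallest total. If it belongs to the original counts, they are supported. If older ages fit best, zones are probably being missed, and if younger ages fit best, extra marks are probably being counted.

State the conclusion for the ages you sampled, 5 to 18 years, in this region. Should an adjacent shift fit nearly as well as the best one, say that the data cannot distinguish a difference of one year.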